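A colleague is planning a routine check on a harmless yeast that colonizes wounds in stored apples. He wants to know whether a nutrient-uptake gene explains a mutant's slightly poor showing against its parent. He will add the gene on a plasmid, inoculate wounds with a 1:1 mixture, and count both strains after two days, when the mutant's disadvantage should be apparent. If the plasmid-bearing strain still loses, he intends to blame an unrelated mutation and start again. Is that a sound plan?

The weak point is abandoning the mutant after a single early count. In bean leaf competitions with subtle Pseudomonas syringae effector mutants, a working plasmid gives no detectable rescue at first, then recovers much or all of the deficit well into the population plateau. Yeast in fruit is a different system, so he should leave room for a delay without assuming there will be one.

He should express the gene from its own promoter and add a second competition between the parent and a mutant carrying empty vector. For both, he should divide the recovered mutant-to-parent ratio by the starting ratio. Rescue is a significantly higher index with the gene than without it. A harvest at which both indices approach 1 is uninformative, since there is no longer a defect to correct. Only if both remain low late should he measure the construct's cost and try a single-copy insertion or an independent knockout.

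My recommendation is to inoculate enough extra apples for another harvest 7 to 10 days after the first, well after yeast numbers level off, and keep the mutant until those counts are in.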